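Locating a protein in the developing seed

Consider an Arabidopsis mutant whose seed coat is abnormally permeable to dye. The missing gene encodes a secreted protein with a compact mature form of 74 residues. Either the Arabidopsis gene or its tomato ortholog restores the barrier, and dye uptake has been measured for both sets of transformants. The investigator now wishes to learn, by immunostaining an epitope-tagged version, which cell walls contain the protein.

Rescue by both genes shows shared function. Tolerance of a tag is a separate property, which may depend on terminal packing, surface charge and processing. An identical insertion can therefore leave one ortholog active and abolish the activity of the other. Staining will not necessarily reveal the loss, because an inactive fusion can still reach the correct wall.

Design the first transformation on the assumption that the preferred fusion may fail entirely. Alongside it, build a version with a shorter tag, a version tagged elsewhere and a tagged tomato protein. Measure dye uptake in several lines of each, together with wild type, mutant and untagged complement, and check secretion and size by western blot. Expand only constructs that rescue. When several lines secrete intact protein yet remain permeable, redesign the construct.

If only the tomato fusion works, image it and report it as a surrogate. Confirm the location by probing fractions with an antibody to the untagged Arabidopsis protein, including compartment markers and a cytosolic control for rupture. Evidence on how often orthologs differ in this way is thin, so every fusion needs its own test.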